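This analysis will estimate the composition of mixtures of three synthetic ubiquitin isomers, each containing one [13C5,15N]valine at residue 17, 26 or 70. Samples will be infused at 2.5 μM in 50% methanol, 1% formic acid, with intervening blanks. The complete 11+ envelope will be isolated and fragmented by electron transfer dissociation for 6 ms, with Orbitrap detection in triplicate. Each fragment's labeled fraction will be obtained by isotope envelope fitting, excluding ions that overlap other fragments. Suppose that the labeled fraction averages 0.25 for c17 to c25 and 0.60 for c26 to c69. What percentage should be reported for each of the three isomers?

The mixture will be reported as 25% Val17-labeled, 35% Val26-labeled and 40% Val70-labeled ubiquitin.

A c ion contains the N-terminal residues up to its cleavage site, so its labeled fraction is the sum of the isomers whose label lies within that stretch. Fragments c17 to c25 include residue 17 but neither of the other sites, so 0.25 gives the Val17 isomer directly. Fragments c26 to c69 include residues 17 and 26, making the Val26 share 0.60 − 0.25 = 0.35. The remainder, 1 − 0.60 = 0.40, carries its label at residue 70.

This reading requires the isomers to fragment alike, so could the position of the label bias the intensities? The label adds only 6 Da to a protein of about 8,560 Da and leaves its sequence and charge sites unchanged. Carbon and nitrogen isotope effects are typically a few percent at most, even when the substituted atom belongs to the breaking bond, and almost all of these cleavages are remote from the labeled valine. Averaged over each series, any bias will be negligible beside steps of 0.25 and 0.35. The isomers also share one precursor mass, and isolating the complete envelope samples them equally.

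No correction for label position will therefore be applied. The three percentages will be calculated separately for each replicate and presented as means with standard deviations.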